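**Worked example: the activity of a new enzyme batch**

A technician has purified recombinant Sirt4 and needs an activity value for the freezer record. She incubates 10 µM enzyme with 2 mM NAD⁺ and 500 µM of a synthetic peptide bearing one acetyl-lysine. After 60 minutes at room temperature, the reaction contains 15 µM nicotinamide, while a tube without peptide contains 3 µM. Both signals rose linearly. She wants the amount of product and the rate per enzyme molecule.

Before converting nicotinamide into product, identify the group being removed. When Sirt4 acts on a hydroxymethylglutaryl (HMG) peptide, the substrate provokes extra NAD⁺ hydrolysis that leaves the lysine modified. A blank lacking peptide misses that hydrolysis, and nicotinamide can overstate product roughly 2.5-fold.

This peptide carries an acetyl group. With acetyl peptide, Sirt4 releases about one nicotinamide for each lysine deacetylated, so the ordinary calculation applies.

First, subtract the blank: 15 − 3 = 12 µM nicotinamide. This corresponds to about 12 µM deacetylated peptide.

Next, find the remaining substrate: 500 − 12 = 488 µM. Only 2.4% has been used, which, together with the linear signal, supports treating the measurement as an initial rate.

Finally, divide by time and enzyme concentration. The rate is 12 / 60 = 0.2 µM per minute, or 0.02 per minute for each enzyme molecule.

The technician records this value with the peptide identity, substrate concentrations and temperature, so that the next batch can be compared with it. No correction factor is needed.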